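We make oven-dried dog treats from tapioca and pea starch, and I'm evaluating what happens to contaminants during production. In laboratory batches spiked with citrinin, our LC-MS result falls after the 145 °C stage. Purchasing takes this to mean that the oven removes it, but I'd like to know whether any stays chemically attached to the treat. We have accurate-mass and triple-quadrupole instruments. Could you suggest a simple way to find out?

Build your test around real starch. The customary substitute, methyl glucoside, can make citrinin vanish with no detectable conjugate, which would falsely reassure purchasing.

Mix 100 mg soluble starch, 100 µL water and 200 µL citrinin solution (1 mg/mL in acetonitrile). Include triplicates and single-ingredient controls. Dry overnight, heat open at 140 °C for 60 minutes, then incubate with 2 mL water and 100 µL thermostable α-amylase at 95 °C for 30 minutes. Add one volume of cooled supernatant to four of acetonitrile, centrifuge, and dilute to 40% acetonitrile.

In positive mode, extract m/z 369.1544 and 531.2072 within 5 ppm. These glucose and disaccharide conjugates have shed both water and CO₂, and searching only for intact esters would show almost nothing. Expect peaks ahead of citrinin that fragment to 207.102.

For the treats, follow amylase with overnight amyloglucosidase and track 369 on the triple quadrupole. The supporting evidence is sparse, so run unspiked treats alongside. Any conjugate you find has untested toxicity and cannot be counted as safely removed.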